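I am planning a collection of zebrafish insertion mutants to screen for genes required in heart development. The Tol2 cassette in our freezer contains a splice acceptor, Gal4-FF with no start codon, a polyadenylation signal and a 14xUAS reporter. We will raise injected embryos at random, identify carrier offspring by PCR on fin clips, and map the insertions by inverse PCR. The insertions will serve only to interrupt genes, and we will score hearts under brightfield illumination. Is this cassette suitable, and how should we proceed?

Your cassette is suitable for this plan. The activator matters when a fusion trap is found by its UAS fluorescence. In those screens, Gal4-FF without a start codon yields far fewer lines than Gal4-VP16, most likely because the reporter stays too faint to notice.

You will choose founders at random and find carriers by PCR, which detects the inserted DNA however much active Gal4 is made. Gene disruption comes from the splice acceptor and polyadenylation signal cutting the transcript short, and your heart scoring needs no reporter either.

Inject the plasmid with Tol2 transposase mRNA at the one-cell stage, raise the fish and outcross them. Genotype the offspring and map their insertions, giving priority to those within genes and in the trapping orientation. Outcross further to separate multiple insertions. Then intercross carriers, score the hearts, and check that any defect segregates with the homozygous insertion. Use RT-PCR to see how much normal transcript remains. Go ahead with the Gal4-FF cassette you have.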